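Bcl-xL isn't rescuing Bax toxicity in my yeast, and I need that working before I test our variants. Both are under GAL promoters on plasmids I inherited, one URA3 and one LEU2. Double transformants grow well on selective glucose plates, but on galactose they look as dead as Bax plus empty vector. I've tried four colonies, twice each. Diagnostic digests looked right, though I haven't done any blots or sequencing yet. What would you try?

I'd first suspect that the Bcl-xL plasmid isn't making functional protein. Bax is evidently killing, and four colonies behaving alike argues against a bad transformant. Send both plasmids for whole-plasmid sequencing now, since digests miss frameshifts, point mutations and mislabelled variants.

Meanwhile, grow cells in selective 2% raffinose, add 2% galactose in log phase, and blot for both proteins after four to six hours. Include Bcl-xL alone, with a mammalian lysate known to express it as an antibody control. Also spot tenfold dilutions of four strains on glucose and galactose: both empty vectors, each gene with the other empty vector, and both genes.

Those results should separate the possibilities:

- If Bcl-xL is absent or mutated, reclone it or obtain a validated plasmid. Check the promoter, start codon and reading frame, and that it is full-length Bcl-xL with its C-terminal membrane anchor. Any tag is safest at the N terminus.
- If both proteins are present and correct, Bax is probably in excess. This is especially likely with Bax on a 2-micron plasmid and Bcl-xL on a CEN plasmid. Put Bax on CEN or integrate it, and put Bcl-xL on 2-micron. Expressing Bcl-xL from the constitutive GPD or ADH1 promoter also helps, because it is there before Bax appears.
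- If Bax carries a mutation, you may have inherited a hyperactive form or one that escapes Bcl-xL binding. Replace it with wild type.
- If the empty vector control also fails on galactose, the medium or strain is at fault. Remake the plates with 2% galactose plus 1% raffinose, or move to a reliably Gal-positive strain such as W303.

Lowering the galactose can expose partial rescue, but it turns down both promoters, so changing the ratio is the better fix. Give the plates four or five days, as rescued cells can grow slowly. For your variants, choose conditions where wild type rescues clearly but incompletely, so you can see both gains and losses.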